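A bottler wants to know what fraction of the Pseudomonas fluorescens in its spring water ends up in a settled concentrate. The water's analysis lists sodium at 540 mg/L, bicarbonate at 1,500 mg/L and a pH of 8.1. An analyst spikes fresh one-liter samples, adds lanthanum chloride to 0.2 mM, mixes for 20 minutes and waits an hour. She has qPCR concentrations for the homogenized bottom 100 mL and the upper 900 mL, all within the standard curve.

Keep the procedure as it is and calculate capture from the ordinary mass balance.

Each cell ends up in one of two phases. If the bottom has concentration C_b and the top has C_t, in copies per milliliter, they contain 100 × C_b and 900 × C_t copies. Dividing the bottom amount by the total gives:

Captured fraction = C_b / (C_b + 9 × C_t)

Without enrichment, the concentrations are equal and the fraction is 0.10. Reaching 0.60 requires the bottom to be 13.5 times as concentrated as the top.

Lanthanum can leave that fraction near 0.10 in unautoclaved tap water, apparently for lack of alkalinity, and such water is therefore given 20 mM sodium bicarbonate beforehand. Here, 1,500 mg/L divided by 61 mg per millimole is about 25 mM. The spring already supplies more than that treatment would add, so there is no shortage to correct.

Report the fraction across replicates for this species. It describes partitioning, while absolute counts also require recovery measured against a directly extracted spike.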